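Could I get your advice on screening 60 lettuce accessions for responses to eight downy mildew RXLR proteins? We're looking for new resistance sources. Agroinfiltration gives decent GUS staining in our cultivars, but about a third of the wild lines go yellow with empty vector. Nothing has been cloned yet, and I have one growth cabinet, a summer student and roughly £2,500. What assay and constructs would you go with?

I would stay with agroinfiltration, since it already suits about two thirds of your wild lines, and spend the first fortnight reducing the yellowing while the genes are made.

Order the eight effectors with a start codon replacing the signal peptide, keeping the RXLR region. Put them untagged behind 35S in the binary backbone that worked for GUS, since tags can block recognition. Check the gene models and cleavage sites first, and choose alleles from isolates that matter to your growers. I would allow roughly £1,000 for sequence-verified clones, which saves the student weeks.

Meanwhile, test four yellowing lines and two cultivars with your current strain and C58C1 or GV3101, at OD600 0.1, 0.2 and 0.4. The yellowing is probably a response to Agrobacterium, so choose the mildest combination that still stains well. Use intron-containing GUS so that bacteria cannot contribute signal.

For the screen, use plants three to four weeks old at 20 to 22 °C, with bacteria in 10 mM magnesium chloride, 10 mM MES at pH 5.6 and 150 µM acetosyringone. Give each of three plants per accession all eight effectors across two leaves, with empty vector on each leaf and GUS on each plant. Add a cell death inducer such as NPP1 if you can borrow one. That makes 180 plants, manageable as three staggered batches of 60. Wild seed germinates unevenly, so chill it moist for several days and sow extra.

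Photograph and score blind at about four and seven days, against the empty vector on the same leaf. Repeat hits on six fresh plants, and record lines with poor GUS or heavy background as unscorable. For a few valuable unscorable lines, a protoplast luciferase assay avoids Agrobacterium, though it is too laborious for the whole panel.

Finally, challenge responders and unscorable lines with current Bremia isolates, because effector recognition does not always mean resistance. Keep responding individuals for seed, as wild accessions can be mixed.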